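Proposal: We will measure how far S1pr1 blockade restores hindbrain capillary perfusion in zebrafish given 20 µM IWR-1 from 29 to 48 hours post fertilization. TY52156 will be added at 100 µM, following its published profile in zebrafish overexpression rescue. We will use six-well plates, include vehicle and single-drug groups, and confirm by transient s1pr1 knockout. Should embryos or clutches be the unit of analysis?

Review: No analysis helps if the drug is blocking the wrong receptor. That danger arises when selectivity is established in one species and assumed in another, where targets or uptake may differ. TY52156 is a case in point, since it carries a mammalian S1PR3 label but acts on S1pr1 in zebrafish. This proposal, though, takes its assignment from zebrafish embryos, and uses the same concentration in a window where the drug works. The choice can stand.

Treat clutches as the biological replicates. Divide each among all treatments, score the perfused fraction blind, and average the embryos within each treatment and clutch. Report the paired difference between IWR-1 alone and IWR-1 with TY52156, with its confidence interval.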